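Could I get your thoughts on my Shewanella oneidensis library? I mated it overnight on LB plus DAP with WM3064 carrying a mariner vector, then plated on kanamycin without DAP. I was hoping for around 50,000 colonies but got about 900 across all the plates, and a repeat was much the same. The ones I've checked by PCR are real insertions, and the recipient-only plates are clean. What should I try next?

My best bet is inefficient transfer, since your controls suggest that transposition and selection work. Try a fresh donor first. Grow WM3064 with kanamycin and 300 µM DAP to an OD600 of about 0.5, and wash it gently twice, because antibiotic carryover harms the recipient. Mix with Shewanella, concentrate about 2 OD600 units of cells into 50 µl, and spot onto a filter on well-dried LB plus DAP at 30 °C.

Compare donor to recipient ratios of 1:3, 1:1 and 3:1, harvesting at six hours and overnight. Shorter matings also give fewer siblings. Resuspend thoroughly and plate dilutions without DAP, both with and without kanamycin.

Low recipient counts point to losses during mating, so use less donor and check the temperature, as Shewanella struggles at 37 °C. Excess donors can kill recipients by mating with them repeatedly. If survival falls as donor rises and gentler matings yield too little, try expressing the RP4 entry-exclusion gene trbK from the transposon to limit repeat mating. It may not protect Shewanella, so compare with your current vector.

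If diluted samples give disproportionately more mutants, your plates are overloaded, so spread thinner, using 50 µg/ml kanamycin. If recipients are plentiful but mutants stay rare, mate the donor with a kanamycin-sensitive, pir-negative E. coli. Poor yield there too means you should sequence the plasmid and retransform WM3064, while good yield suggests restriction or weak transposase expression in Shewanella, so borrow a vector proven in your strain.

Even a fivefold improvement puts 50,000 within about a dozen repeats run in parallel. Pool them, freeze in 15% glycerol, and titre a thawed aliquot before plating everything.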